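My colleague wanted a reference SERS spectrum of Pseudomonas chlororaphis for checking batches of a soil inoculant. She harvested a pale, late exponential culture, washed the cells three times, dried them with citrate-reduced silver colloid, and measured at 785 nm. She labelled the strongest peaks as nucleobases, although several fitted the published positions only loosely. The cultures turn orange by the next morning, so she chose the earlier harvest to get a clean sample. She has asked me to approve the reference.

The detail that matters is that a phenazine producer was dried on the silver. Drying appears to release cell contents, so neither washing nor pale broth excludes a normally secreted pigment. In P. aeruginosa, pyocyanin can dominate around late exponential phase yet be negligible in younger cells and in those from blue-green, day-old broth. Whether this species behaves similarly needs testing before approval.

She should start cultures at a fixed density and sample early exponential, late exponential and stationary phases. Each harvest should be adjusted to an optical density of 0.3 and checked by plating, since loading alters the pattern. After washing, drying and averaging around the ring, she should compare whole spectra with both nucleobases and this organism's phenazines on the same colloid.

Blank colloid, sterile medium, filtered final wash and supernatant from undried cells mixed with colloid will check for carry-over. Bands unique to dried cells would support release. Triplicates on three days can then identify a reproducible harvest time, which should be written into the reference.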